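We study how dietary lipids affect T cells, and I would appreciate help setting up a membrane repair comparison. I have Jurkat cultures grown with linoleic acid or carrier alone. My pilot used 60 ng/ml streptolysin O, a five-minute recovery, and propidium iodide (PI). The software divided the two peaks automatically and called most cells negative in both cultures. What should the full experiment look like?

Begin by replacing the automatic gate. Its "negative" region can include incompletely sealed cells, which appear as a shoulder or a displaced dim peak. Draw your boundary immediately above each culture's no-toxin population, at the live peak's 99th percentile, and lock it.

Next, shorten recovery and vary the injury, since your pilot may have given slow cells time to finish. Load aliquots with zero or 50–300 ng/ml toxin for five minutes on ice. Transfer to 37 °C with calcium for 90 seconds, alongside a five-minute set. Chill, and only afterward give five minutes of PI.

At each dose, subtract the no-toxin percentage above the boundary from the treated percentage, divide by the no-toxin percentage below it, and multiply by 100. Concentrate on doses that most carrier-grown cells can still just handle.

Lipid feeding could change toxin binding, so check that both cultures permeabilize equally without calcium. Findings differ among labs, so test whether this matters for Jurkats by superimposing histograms and imaging cells attached to coated coverslips.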